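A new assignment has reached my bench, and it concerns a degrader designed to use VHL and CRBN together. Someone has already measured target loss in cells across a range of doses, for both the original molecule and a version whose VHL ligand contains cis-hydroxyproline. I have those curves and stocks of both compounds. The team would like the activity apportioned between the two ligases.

I must first run the original molecule in wild-type cells alongside matched VHL and CRBN knockouts. Changing the cells keeps the compound's properties fixed. Switching to the epimer does not, because it may reach a higher internal concentration and use CRBN to equal or outdo the original, however useful VHL is.

For every dose and line, I'll fit remaining target over time with F(t) = 1 − Dmax × (1 − exp(−λt)). Plotting λ against dose, below any hook, gives the plateau λmax. If the knockout plateaus add up to the wild-type one, VHL's share is roughly λmax(CRBN knockout)/λmax(wild type). Otherwise I'll report the rate and potency shifts without assigning shares. Clonal variation could exaggerate either shift.

Then I'll examine the epimer, since little evidence exists on how often its exposure differs. It should overlay the original in cells lacking VHL. I'll also divide each compound's live-cell CRBN engagement IC50 by its lysed-cell value, sampling before and after our degradation time point. Given equal lysed values, a smaller quotient implies better intracellular availability.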